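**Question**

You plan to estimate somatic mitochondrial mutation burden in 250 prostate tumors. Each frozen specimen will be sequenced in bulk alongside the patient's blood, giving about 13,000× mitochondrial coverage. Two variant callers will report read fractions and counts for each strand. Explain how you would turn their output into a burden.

**Model answer**

Inherited variants are the obvious concern, but the matched blood lets us subtract them.

A subtler issue is that we must infer rare events from millions of fallible tests, where infrequent errors can exceed true positives. Malaria geneticists meet this when they call every gene that resists disruption essential, although many are dispensable genes with technical problems.

Here, normal positions are the dispensable majority, and systematic misreads are the technical problems. A permissive cutoff would exaggerate burden.

Deep coverage, caller agreement, matched blood and support on both strands can all leave artifacts at 1–5% heteroplasmy. I would apply those filters and also require more than 5%. I would then examine 1–2%, 2–3% and 3–5% separately for excess T>G and weakened strand bias, retaining 5% unless each added bin had the spectrum of the higher calls.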